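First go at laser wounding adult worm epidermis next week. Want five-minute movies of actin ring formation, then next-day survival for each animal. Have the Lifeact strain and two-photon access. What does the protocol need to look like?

Wound and film one worm at a time, then recover each to its own numbered plate. Spend your first session calibrating the dose, since settings transfer poorly between microscopes.

1. Pick L4s the day before and keep them at 20°C. Check that your Lifeact is expressed in the adult epidermis.

2. Mount one young adult on a 2 to 3% agarose pad in about 5 mM levamisole, leaving the coverslip unsealed. If recovery is poor, try 10% agarose with 0.1 µm polystyrene beads.

3. Using a 40x or 60x high-NA objective, focus on lateral hyp7 just beneath the cuticle. Use a consistent site, avoiding the seam and vulva.

4. Start around 800 nm with a 1 to 2 µm spot and an exposure of tens of milliseconds. On spare worms, raise the power stepwise until you reliably get rings, and record power at the objective. A dark spot that simply refills is bleaching, while a large bubble or extruded tissue means too much.

5. Take 20 seconds of baseline, wound, then image every 3 to 5 seconds, with a few planes 1 µm apart. For GFP, use 488 nm confocal if available, or about 920 nm. Check the retuning delay, as wounding at 920 nm may be easier with one laser. Actin should gather within minutes, but closure takes much longer, so film a few pilots for 15 to 30 minutes to confirm that five captures what you need.

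6. Add M9 at the coverslip edge, lift it gently, and move the worm through a drop of M9 onto a seeded plate. Keep mounting time consistent, ideally under 15 minutes.

7. Score touch response at 24 hours, blind if possible, recording missing animals separately.

Aim for about ten wounded animals per condition on each of three days, interleaved with shams mounted and imaged identically. Most wild-type animals should survive a small wound. If shams die, fix the handling or imaging first.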